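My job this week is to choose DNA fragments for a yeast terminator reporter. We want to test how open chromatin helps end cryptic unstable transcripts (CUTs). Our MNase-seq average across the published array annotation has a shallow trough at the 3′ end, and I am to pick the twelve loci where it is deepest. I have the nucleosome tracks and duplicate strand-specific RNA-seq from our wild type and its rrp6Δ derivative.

Ranking by trough depth worries me. Stable transcripts commonly have depleted 3′ ends, so this ranking would favour any that were mislabelled as CUTs. Even a small minority could create the trough and fill all twelve slots.

Before ordering primers, I need evidence that each candidate accumulates without Rrp6. I will normalise the libraries to ten million mapped reads, average the duplicates, and take (rrp6Δ + 1)/(wild type + 1) base by base across every annotated CUT. Entries holding at roughly double or above pass. Those with ample reads and no increase are suspect, and those with few reads stay unresolved.

Next I will replot occupancy in 500 bp windows around the 3′ ends, separating passing entries from the others and trying slightly different cutoffs. If the trough lies mainly among the others, I will tell the group that our premise is unsupported before we clone anything. If it survives among passing entries, I will check adjacent promoters and MNase bias, then choose my twelve from that set.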